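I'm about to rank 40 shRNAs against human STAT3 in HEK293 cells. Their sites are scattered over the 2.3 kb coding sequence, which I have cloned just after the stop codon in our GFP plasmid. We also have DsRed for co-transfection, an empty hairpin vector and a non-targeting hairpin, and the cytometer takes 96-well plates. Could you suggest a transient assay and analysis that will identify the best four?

I would replace that construct with about five shorter ones before booking the cytometer. An insert of 2.3 kb can depress apparent knockdown enough to turn a good hairpin into an apparent failure. The penalty is also uneven, as sites farther from GFP tend to look weaker. Your top four could partly reflect position, and neither extra replicates nor DsRed normalisation would remove that bias.

Design the fragments. Mark the 40 sites and group them into native STAT3 segments of around 400–650 bp, omitting any region without a site. Keep targets toward the GFP end while preserving a few dozen neighbouring bases. Try to have consecutive segments share a target.

Build the reporters. Using your current plasmid as the PCR template, clone each segment by itself into the same GFP backbone, in sense orientation and directly following the stop codon.

Set up the plates. Each test well receives one hairpin, the reporter bearing its target, and DsRed. Every reporter also gets its own empty-vector and non-targeting wells, since you cannot assume equal baselines.

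Score at 48 hours. Multiply percent positive by the positive cells' geometric mean fluorescence to get a green index, G, and a red index, R. Taking G₀ and R₀ from the same reporter with empty vector, calculate percentage knockdown as 100 × [1 − (G/G₀)/(R/R₀)]. Favour values over roughly 75% with R/R₀ around one, because hairpins can brighten cells nonspecifically.

Check the ranking. Plot the scores against distance from the junction, and see whether shared hairpins agree between segments. Reposition sites nearer GFP if there is a trend or a mismatch, and call any difference smaller than that mismatch a tie. The distance effect is too noisy to correct arithmetically.

Finally, confirm the leaders on endogenous STAT3 by RT-qPCR. The segment length is a working range with a small evidence base, and short pieces may not fold as the native message does.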